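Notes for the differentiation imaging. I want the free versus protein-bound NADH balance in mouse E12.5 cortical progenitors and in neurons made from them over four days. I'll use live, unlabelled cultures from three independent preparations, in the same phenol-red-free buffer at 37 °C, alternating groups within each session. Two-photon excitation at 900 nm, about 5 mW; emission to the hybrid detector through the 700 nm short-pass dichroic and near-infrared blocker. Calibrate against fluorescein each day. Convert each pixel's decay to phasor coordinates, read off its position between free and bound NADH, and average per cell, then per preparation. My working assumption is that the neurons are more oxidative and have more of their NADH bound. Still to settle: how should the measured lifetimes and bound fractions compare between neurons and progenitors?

Following the signal from its source, I start with free and bound NADH, whose lifetimes are roughly 0.4 ns and 2–4 ns. If the neurons have more bound, their NADH decay should be slower. But the molecule must first absorb the light. NADH absorbs near 340 nm and is efficiently two-photon excited at about 710–760 nm. At 900 nm, equivalent to roughly 450 nm, its excitation is negligible, so it is left behind at the first step.

What does get excited? FAD, FMN and oxidised flavoproteins absorb well there and emit around 530 nm. The short-pass dichroic and infrared blocker let that light through, with nothing to select NADH emission. Other fluorophores would need to supply a substantial share of the photons to distort the result, and here they should supply nearly all of them. Fluorescein is also excited well at 900 nm, so the daily calibration will look fine.

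Those photons then become phasor coordinates, and projecting them onto the NADH line will still return a number. However, binding usually shortens flavin lifetimes through quenching, while free FAD lives roughly 2–3 ns. More protein-bound flavin could therefore read as less bound NADH. The groups may differ reproducibly, but the direction depends on their flavoprotein composition and redox state.

As planned, I would measure mainly flavin lifetimes, and the calculated bound fractions would not test the NADH assumption, whichever way they fell. I would move to about 740 nm, add an emission filter around 440–480 nm, and recheck power and calibration, using a blue-emitting standard. Rotenone or cyanide should then increase intensity and shift the phasor towards free NADH. With that setup, if the assumption holds, neurons should show a longer mean lifetime and a higher bound fraction than progenitors, reported as NAD(P)H because NADPH also contributes.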